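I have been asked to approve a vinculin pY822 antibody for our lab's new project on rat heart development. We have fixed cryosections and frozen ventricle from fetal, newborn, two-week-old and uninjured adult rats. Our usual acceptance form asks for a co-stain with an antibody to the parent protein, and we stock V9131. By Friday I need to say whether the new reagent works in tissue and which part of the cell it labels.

My first instinct is to pass the antibody if its signal falls inside the V9131 pattern, but that could make me reject a good reagent. In fixed developing mouse heart, V9131 labels adhesions and misses the pY822 pool, which is mostly cytoplasmic puncta. V4505 misses it too, so swapping them would not help. A conformation that hides the epitopes is a possible, unproven reason. I cannot assume rat behaves identically, so I need tests that work whether or not the channels overlap.

1. I will base acceptance on loss of the epitope. Y822F tissue would be best, but we have none. I will compare phosphatase-treated sections with buffer-only neighbors and try a second pY822 antibody, noting on the form that these checks are weaker.

2. I will stain all ages together. Going by mouse, fetal and newborn hearts should be bright, while two-week and adult hearts should be dim.

3. I will add alpha-actinin to identify myocytes and N-cadherin to identify junctions. V9131 will define no regions.

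4. I will take high-magnification single confocal planes that include cell interiors, saving separate channels, a merge, and insets that span cytoplasm and border.

5. With thresholds taken from negative controls, I will measure background-subtracted pY822 across whole myocytes. For location, I will divide the junctional mean by the cytoplasmic mean, with values above one indicating junctional enrichment. I will not treat pixelwise pY822/V9131 as the fraction phosphorylated.

6. I will run the frozen ventricle on denaturing blots and check whether the phospho-band divided by the total band follows the same age trend as the staining.

Only then will I examine overlap. If the puncta pass these checks but lack V9131, I will approve the antibody and record that V9131 appears to miss this pool in rat as well.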